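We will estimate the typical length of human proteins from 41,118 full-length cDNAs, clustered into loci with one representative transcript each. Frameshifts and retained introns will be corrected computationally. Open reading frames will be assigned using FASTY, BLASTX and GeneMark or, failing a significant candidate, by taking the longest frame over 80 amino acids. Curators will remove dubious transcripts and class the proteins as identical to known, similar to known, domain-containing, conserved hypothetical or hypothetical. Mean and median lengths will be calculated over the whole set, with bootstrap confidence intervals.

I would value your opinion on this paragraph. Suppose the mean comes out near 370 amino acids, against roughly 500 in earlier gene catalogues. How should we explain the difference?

Let's start with what gets counted as a protein. When a transcript has no convincing coding evidence, we take its longest frame over 80 amino acids. A noncoding RNA or untranslated fragment a couple of kilobases long will often contain such a frame by chance. Curation removes obvious junk, but a genuine noncoding transcript can survive as a "hypothetical protein", and choosing one transcript per locus gives it the same weight as a real coding gene.

How many would we need? If real proteins average 500 residues and chance frames roughly 120, a mixture with about one-third chance frames averages 370. That is plausible in a large cDNA collection with this fallback rule, and even half as many would explain half the gap.

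We also lose length at the other end. Reverse transcription and cloning favour shorter messages, so very long proteins are underrepresented and some supposedly full-length clones are truncated. Correcting frameshifts and introns cannot restore missing sequence. Earlier catalogues may have missed some small proteins, but they would need to have missed an enormous number to explain this difference. Bootstrapping addresses none of these biases.

We should explain 370 as most likely an underestimate caused by spurious short frames, with cloning bias contributing. Let's report lengths by evidence class, base the main estimate on proteins with homology or domain support, and compare shared loci with the earlier catalogues to detect truncation. We expect the supported mean to move back towards 500, with the hypothetical class clustering just above the cutoff.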